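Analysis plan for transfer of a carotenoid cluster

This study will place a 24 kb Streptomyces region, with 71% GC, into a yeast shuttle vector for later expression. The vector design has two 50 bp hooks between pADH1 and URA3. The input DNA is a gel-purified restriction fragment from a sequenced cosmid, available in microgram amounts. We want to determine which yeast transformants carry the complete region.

The design question is whether short hooks will suffice. They can fail when yeast must find a rare target in a whole genomic digest. In that setting, it is sensible to put arms of about 1 kb outside the entire pADH1-URA3 cassette, gaining homology while keeping counter-selection. Here the input is a purified cosmid fragment, so nearly every insert molecule is the target. Short overlaps routinely work for such assemblies, and we will use the 50 bp hooks as designed.

1. We will confirm from the cosmid sequence that the fragment includes every gene and the complete upstream regions of the outermost ones.
2. We will choose unique hooks at the fragment's two ends and retain their original order and orientation.
3. We will insert them between promoter and URA3, separated by a unique PmeI site. The insertion will stay under about 130 bp and preserve URA3 expression.
4. We will verify that the uncut construct makes the ura3 host sensitive to 5-FOA, since removal of reclosed vector depends on this.
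5. We will transform spheroplasts with 0.1–0.2 µg linearized vector and at least an equimolar amount of fragment. Plates will select for the backbone marker and contain 1 mg/ml 5-FOA. A vector-only transformation will show the background, and a circular plasmid with the same marker but no URA3 will show competence.
6. We will screen colonies by PCR across both vector junctions and at the middle of the insert.
7. We will recover positive plasmids in E. coli and compare their restriction patterns with the predicted map.

A clone will count as correct only if all three PCRs and the digest agree. We will report the number correct out of the number screened and sequence one before expression work.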